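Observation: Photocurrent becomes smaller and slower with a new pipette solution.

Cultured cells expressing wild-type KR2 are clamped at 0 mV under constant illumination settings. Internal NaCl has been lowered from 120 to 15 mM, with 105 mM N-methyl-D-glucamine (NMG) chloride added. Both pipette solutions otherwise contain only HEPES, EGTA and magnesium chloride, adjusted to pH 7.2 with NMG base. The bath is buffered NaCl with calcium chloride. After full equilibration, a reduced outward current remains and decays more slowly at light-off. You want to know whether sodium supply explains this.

Read this as sodium pumping with less substrate available. A remaining current is hard to assign when sodium has been replaced with roughly 100 mM potassium, because KR2 also transports potassium weakly. That situation calls for a potassium-free comparison at the same sodium concentration. Here the substitute is already NMG, which is not transported, and neither side of the membrane is supplied with potassium. There is no potassium contribution to subtract.

Continue with the normal analysis.

1. Divide each stationary current by cell capacitance, and compare the two groups.
2. Fit two exponentials to the light-off decay, obtaining amplitudes A₁ and A₂ and time constants τ₁ and τ₂.
3. Report τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂) with the current density.

An outward pump takes up sodium from the cytoplasm, so lowering internal sodium below saturation should reduce current and lengthen τ, as you see. Descriptions of KR2's ion dependence differ somewhat between laboratories. Check yours with an intermediate sodium concentration, which should give intermediate values.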